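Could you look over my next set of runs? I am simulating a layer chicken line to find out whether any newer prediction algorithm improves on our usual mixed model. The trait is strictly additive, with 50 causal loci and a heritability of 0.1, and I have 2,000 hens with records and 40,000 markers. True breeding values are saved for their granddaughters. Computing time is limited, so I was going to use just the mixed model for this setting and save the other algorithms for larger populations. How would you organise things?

Run a tuned random forest alongside GBLUP in exactly this setting, because it is where the forest has its best chance. With 50 QTL, a few loci typically supply much of the genetic variance. Trees can home in on markers beside them, whereas GBLUP treats all markers as having equal prior variance. Additivity does not guarantee GBLUP the win, and your 2,000 hens and low heritability work in the forest's favour.

1. Spend your computing time on QTL number first, using 50, 100 and 5,000. Expect the forest's accuracy to slip by a little over 0.1 across that range while GBLUP's scarcely moves. Its lead at 50 should be modest and may vanish by 100.
2. Cross those settings with 2,000 and 10,000 hens and heritabilities of 0.1 and 0.5. Draw smaller sets of loci and birds from within the larger ones.
3. Reserve one replicate for tuning, including markers tried per split and leaf size. Then give all models the same 20 fresh replicates and predict the granddaughters.
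4. Take accuracy as the correlation with true breeding values. Subtract GBLUP's accuracy within each replicate, and report the mean difference and standard error for each scenario.
5. Regress true values on predictions. GBLUP's slope should be about one, and the forest's higher, since it compresses predictions even when it ranks well.

If the forest predicts granddaughters better than training hens, do not discard the run. It fits the training birds' residual noise, and retraining on true breeding values should reverse the pattern.

Residual neural networks can wait for the 10,000-hen runs with 50–100 QTL. Add Bayesian variable selection before calling the forest best, since it also benefits from sparsity. These thresholds derive from one simulation design, and your runs will show whether they hold for your panel and linkage disequilibrium.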